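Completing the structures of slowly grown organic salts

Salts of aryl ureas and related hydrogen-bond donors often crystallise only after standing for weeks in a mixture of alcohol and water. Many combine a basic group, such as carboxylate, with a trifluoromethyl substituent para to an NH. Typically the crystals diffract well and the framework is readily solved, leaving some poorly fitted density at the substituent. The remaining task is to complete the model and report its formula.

Identify the substituent before treating it as disordered. Under these conditions an aryl CF₃ can become a carboxylic acid, even in a vial that yields excellent crystals. A CF₃ model then contains ten electrons too many, an error that partial occupancies and restraints can conceal.

1. Save the mother liquor, spare crystals and starting solid. Wash the crystals and analyse all three separately by high-resolution negative electrospray mass spectrometry. Conversion lowers the mass by 23.998 Da.

2. Where fluorine NMR is available, check whether the aryl CF₃ resonance near −60 ppm has disappeared.

3. Leave out the substituent's terminal atoms, refine everything else and calculate a difference map. Carboxyl shows two peaks about 123° apart on a planar carbon, usually close to the ring plane. The distances are about 1.21 and 1.31 Å in an acid, or 1.25 Å each in a carboxylate. CF₃ shows a ring of density or three peaks at about 1.33 Å, separated by 106°. The bond to the aromatic ring is no guide, being about 1.49 Å in both.

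4. For carboxyl, refine two oxygens without restraints. Assign the proton using the map, bond lengths and O···O contacts of 2.5–2.7 Å. Hydrolysis releases acid and may alter protonation, so recount the cations and revise the formula.

5. Use two restrained CF₃ orientations only when the evidence supports fluorine. Consider a mixed model only when the crystals themselves contain both species.

6. Confirm that the map is flat, the displacement parameters are reasonable, the charges balance and the mass agrees.

Report a converted product as a different compound. To obtain the parent, try rapid growth from fresh solid in dry solvent, and check stored solutions of close analogues before using them.

Evidence for this reaction is limited, and its rate and mechanism are unknown. Outside such systems, ordinary disorder remains the likely explanation.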